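An inactive analogue is meant to reveal how much of a drug's toxicity is unrelated to its target. PIR3.5 serves this purpose for the kinase inhibitor IPA-3. In some leukaemia lines, however, it kills more cells than the inhibitor, for unknown reasons, so counting that death as background leaves nothing to attribute to the target.

In general, a control is called inactive with respect to one mechanism. It may reach the same outcome by another, erasing or reversing the measured effect.

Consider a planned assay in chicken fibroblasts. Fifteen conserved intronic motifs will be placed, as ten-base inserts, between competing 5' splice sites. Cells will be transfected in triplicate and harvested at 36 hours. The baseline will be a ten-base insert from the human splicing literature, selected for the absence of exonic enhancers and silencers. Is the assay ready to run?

The baseline insert corresponds to the analogue, and exonic regulation is the one mechanism that has been considered. Intronic regulation remains open. In human reporters, a published neutral insert can contain an intronic element and suppress the intron-proximal site. Whether this one does so in chicken cells is unknown. If it does, equally suppressive motifs will seem inactive, and inert ones will seem to be enhancers.

The plan needs a better baseline first. A drug has a vehicle control, but omitting an insert changes the distance between the sites, so use other inserts. Screen the published sequence and its junctions against conserved intronic motifs, including avian ones where available. Add six to nine unrelated, screened ten-base controls in triplicate, because motif searches miss some activity. A suppressing control should stand out through higher distal use. Reclassify and report any that also matches a motif predicting this shift, keep unexplained outliers visible, and compare candidates with the remaining average.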